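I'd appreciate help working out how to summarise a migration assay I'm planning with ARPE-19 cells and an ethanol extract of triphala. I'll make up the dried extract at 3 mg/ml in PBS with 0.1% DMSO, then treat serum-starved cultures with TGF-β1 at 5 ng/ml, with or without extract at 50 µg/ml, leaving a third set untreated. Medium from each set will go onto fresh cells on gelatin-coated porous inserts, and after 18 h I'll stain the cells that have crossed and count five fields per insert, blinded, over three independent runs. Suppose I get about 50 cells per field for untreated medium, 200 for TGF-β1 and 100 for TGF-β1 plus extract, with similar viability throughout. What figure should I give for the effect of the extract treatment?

The arithmetic depends on your baseline. TGF-β1 adds 150 cells per field above the untreated 50, and with extract it adds only 50. Before settling on that comparison, I'd consider three things.

The first is the vehicle. Going from 3 mg/ml to 50 µg/ml is a 60-fold dilution, leaving about 0.0017% DMSO and 1.7% PBS. That DMSO level is roughly sixty times below the usually tolerated 0.1%, and neither addition could plausibly halve migration.

The second is saturation over 18 h. Assuming a field of roughly 0.5 mm² and a typical 8 µm membrane with about 1,000 pores per mm², your highest count is 200 cells against some 500 reusable pores. Across a 24-well insert, that is roughly 13,000 cells, compared with a typical seeding of 50,000 to 100,000. Neither pores nor cells should run out unless you seed much more sparsely, and mild saturation would tend to understate the inhibition. Similar viability also argues against killing as the explanation.

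The third is carryover. The transferred medium contains whatever remains of the 5 ng/ml TGF-β1 and 50 µg/ml extract, along with anything the first cultures secreted. The extract could therefore act on the first cultures, on the migrating cells or on the growth factor itself. That would matter if you claimed specifically that it changes secretion, but all these routes count towards the overall treatment effect you are asking about.

I would report that extract treatment reduced the TGF-β1-induced increase in migration by about 67%, calculated as (200 − 100)/(200 − 50). Alongside it, give the counts and say that total migration was 50% lower than with TGF-β1 alone, falling from fourfold to twofold the untreated level. Describe it as migration in response to medium from the treated cultures, and calculate the percentage within each run to give its spread.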